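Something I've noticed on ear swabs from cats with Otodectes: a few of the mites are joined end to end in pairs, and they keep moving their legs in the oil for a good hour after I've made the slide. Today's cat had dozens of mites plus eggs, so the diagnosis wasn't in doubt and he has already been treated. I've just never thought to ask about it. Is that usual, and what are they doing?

Yes, both things are entirely usual. Each pair is an adult male holding on to an immature mite at its last nymphal stage, usually called the deutonymph. He grips with a pair of suckers near his rear end, which fit over two small knobs on the nymph, so they end up facing in opposite directions and he tows it around.

They are often described as mating pairs, but he is really guarding a prospective mate. He stays attached until the nymph moults and mates with the new female as she emerges, which gets him there ahead of rival males. With dozens of mites and eggs on a swab, you would expect to catch a few at this stage.

The continued movement is normal too. Mineral oil doesn't kill them quickly, and they need very little oxygen, so they can stay active for hours, particularly when warmed by the lamp. Neither observation suggests resistance or calls for anything beyond the usual follow-up and treatment of in-contact cats and dogs.

For a closer look next time, use the 10x objective with the condenser diaphragm partly closed, and lower the coverslip gently to keep the pair together. The male has well-developed fourth legs, while the nymph's are tiny or apparently absent.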